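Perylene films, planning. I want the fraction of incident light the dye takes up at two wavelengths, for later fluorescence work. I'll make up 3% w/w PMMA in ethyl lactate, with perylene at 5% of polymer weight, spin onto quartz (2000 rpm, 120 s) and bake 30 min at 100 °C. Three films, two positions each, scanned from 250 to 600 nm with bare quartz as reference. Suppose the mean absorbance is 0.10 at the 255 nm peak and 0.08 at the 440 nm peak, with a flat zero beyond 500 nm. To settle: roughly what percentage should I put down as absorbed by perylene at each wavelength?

The fraction absorbed is 1 − 10^(−A), which gives 20.6% at 255 nm and 16.8% at 440 nm, provided the absorbance belongs to the dye.

Bare quartz does not subtract the PMMA, and there is twenty times more polymer than perylene by weight. Could it account for part of the UV peak? PMMA has no aromatic groups, and its weak ester band lies near 215 nm, with very little left by 255 nm. This recipe should give a film roughly 100 nm thick. With about 12 M ester groups and a generous absorption coefficient of 10 M⁻¹ cm⁻¹, the polymer would contribute roughly 0.001, or a hundredth of the reading. At 440 nm it is transparent. Both peaks also fall where perylene is expected to absorb.

The flat zero beyond 500 nm argues against appreciable scattering, and PMMA and quartz have similar refractive indices, so reflection losses largely cancel.

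The direct conversion holds. I will record about 21% absorbed by perylene at 255 nm and about 17% at 440 nm.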